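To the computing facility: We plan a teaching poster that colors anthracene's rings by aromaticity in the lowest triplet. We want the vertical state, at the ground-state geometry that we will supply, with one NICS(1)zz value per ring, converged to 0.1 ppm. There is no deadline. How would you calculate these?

Reply: Most people would worry about the triplet relaxing, but you want the vertical state, so your geometry is right. My concern is judging a category by precision within one calculation, which says nothing about assumptions that never varied. In lifespan research, a drug can convincingly "slow aging" in one cohort and not the next, probably because fitted parameters trade off as husbandry shifts.

Here the unvaried assumption would be the method, and our default, UB3LYP-GIAO, would give your nonaromatic outer rings the antiaromatic color. It overstates triplet antiaromaticity in small acenes by some 10–30 ppm against full π-space CASSCF, even without appreciable spin contamination. Nobody knows why.

Please request CASSCF-GIAO/6-311G(d), with all fourteen π electrons and orbitals active, and color rings within a few ppm of zero as nonaromatic. Should that prove too costly, we'll run both UB3LYP and UHF, which usually leans the opposite way, and you can mark rings with modest values of opposite sign as probably nonaromatic.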